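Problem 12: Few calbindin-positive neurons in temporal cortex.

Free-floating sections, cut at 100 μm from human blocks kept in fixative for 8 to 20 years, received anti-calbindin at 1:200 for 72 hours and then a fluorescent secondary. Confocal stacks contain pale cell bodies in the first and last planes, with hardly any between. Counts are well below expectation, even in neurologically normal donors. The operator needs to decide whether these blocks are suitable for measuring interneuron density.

The labeled cells follow both cut faces. Those faces were created after storage, so epitope loss in the jar explains the pattern poorly. More likely, the antibody was depleted or diffused too slowly through the cross-linked tissue. Renewing it often restores deep labeling without antigen retrieval or clearing, so keep the blocks and restain.

1. Place new sections in phosphate-buffered saline under ultraviolet light for 18–24 hours to lower the autofluorescence that conceals pale cells. A tissue culture hood will do.
2. Treat with 0.3% Triton X-100 for 30 minutes.
3. Block for two hours in the same solution plus 2% horse serum.
4. Add anti-calbindin at 1:200 in blocking solution and shake for 72 hours at 4 °C.
5. **Exchange it for newly prepared primary and incubate another 72 hours, then do so once more.** This is the essential change. Start with three rounds in total at 100 μm, or two at 50 μm.
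6. Wash and incubate in secondary for two hours at room temperature. At 100 μm, repeat with fresh secondary.
7. Wash, mount and image. Allow about eleven days overall.

Before counting, run adjacent sections through one, two and three rounds, including the 20-year case and controls without primary. Hold the confocal settings constant and plot background-subtracted intensity against depth. A central trough suggests that penetration remains incomplete, while a continuous fall away from the objective suggests optical loss. Adopt the fewest rounds that show normally shaped neurons evenly through the section. If three are insufficient, change to another calbindin antibody.

This remedy rests mostly on qualitative observations at 50 μm, so confirm it for each antibody at 100 μm. It is untested in thicker sections and has not been shown to beat a stronger dilution or one equally long incubation.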